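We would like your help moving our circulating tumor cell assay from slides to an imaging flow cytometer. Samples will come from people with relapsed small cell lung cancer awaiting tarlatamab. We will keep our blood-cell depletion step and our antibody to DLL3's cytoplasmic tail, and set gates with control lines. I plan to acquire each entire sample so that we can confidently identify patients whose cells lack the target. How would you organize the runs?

Hold back cells for restaining and RNA. Acquiring more events sharpens your estimate of tail staining, but on any instrument that antibody sees only its own epitope. Tarlatamab binds the extracellular domain, and although low tail scores usually precede progression, a tumor can respond despite abundant negative cells and correct controls.

Gate on leukocyte-marker-negative cells bearing DLL3, epithelial markers or both. Calculate the DLL3-positive fraction, and verify that a low cutoff of 25% transfers to your cytometer. When many cells are negative, run split aliquots with the tail antibody and a validated extracellular antibody, plus both control lines.

If only the extracellular tube is positive, the tail stain is missing DLL3, with altered splicing near its epitope the prime suspect. Sequence the tail-encoding region, then try an antibody matched to the drug's site and revalidate the cutoff.

If both tubes are negative, DLL3 is undetected in those cells, though deposits may express it. Consider tissue when treatment depends on the result.

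Export negatives as "cytoplasmic epitope not detected", and exclude nobody from tarlatamab on that channel alone.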